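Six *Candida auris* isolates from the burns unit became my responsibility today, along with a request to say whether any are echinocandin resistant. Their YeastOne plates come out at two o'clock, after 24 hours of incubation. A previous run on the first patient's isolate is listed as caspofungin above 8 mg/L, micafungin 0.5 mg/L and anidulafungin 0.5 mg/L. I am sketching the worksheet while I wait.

These numbers come from cells chemically reducing a blue dye to pink, which they can do even when barely multiplying. In caspofungin, inhibited wild types sometimes manage it at every concentration. So "above 8" may describe either a mutant or an ordinary isolate.

My worksheet needs a column for endpoint type. If caspofungin has a purple or blue well, I'll use the first one, even if pink returns higher up. If it has none, I'll compare the deposits with the drug-free control in a magnifying mirror and choose the lowest concentration where growth is down by about half. Without such a drop, the result stays off-scale.

For micafungin and anidulafungin I'll stick with color, as judging their growth risks hiding resistance. Anything above 0.25 mg/L in either goes for *FKS1* sequencing. The first patient's isolate already qualifies, however its caspofungin reads today and despite being below the tentative 4 mg/L breakpoint.

That cutoff is only a screen, and growth reading is off-label with limited evidence. I'll get a blinded second reading and check against reference microdilution.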